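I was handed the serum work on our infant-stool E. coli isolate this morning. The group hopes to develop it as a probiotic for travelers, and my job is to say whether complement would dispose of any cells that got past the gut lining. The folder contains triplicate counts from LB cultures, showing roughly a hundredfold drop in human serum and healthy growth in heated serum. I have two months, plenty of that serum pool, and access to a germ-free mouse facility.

Counts like these come from two things, the serum and the state of the cells when they meet it. That state is set by earlier growth. The folder describes bacteria raised in LB, whereas the ones I care about will have been living in an intestine. E. coli that die after LB can actually multiply in serum after glucose minimal medium, so more LB replicates would settle nothing.

I will run LB beside M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. I won't add iron, yeast extract or casamino acids, only anything the isolate cannot grow without. I'll wash the starters before the 1:100 dilution to avoid carrying nutrients over. My sensitive and resistant controls need both media too. Everything gets 16–24 hours at 37°C, with growth curves to line up the phases.

After two PBS washes, I'll aim for 10⁶ CFU/mL in PBS with calcium and magnesium, using a separate OD calibration for each strain in each medium. The cells go directly into nine volumes of normal or heated serum, and I'll plate at zero, one and three hours.

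I should book the mice now. Gut-derived cells are thought to act like M9 cultures in serum, but the support is slim and the mechanism unsettled, so I want to see for myself. After five days of colonization with this isolate alone, I'll suspend fresh pellets, pull down the debris gently, wash the bacteria and assay them at once. Growing them up first could wipe out the state I am trying to measure.

For each preparation, I'll calculate F = CFU(t)/CFU(0), letting it exceed one, and take log₁₀(F heated/F normal) as complement's share. After repeats on different days, I'll report everything and rest my answer on the highest survival in normal serum. If the isolate grows, I'll flag a hazard without claiming that it causes disease.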